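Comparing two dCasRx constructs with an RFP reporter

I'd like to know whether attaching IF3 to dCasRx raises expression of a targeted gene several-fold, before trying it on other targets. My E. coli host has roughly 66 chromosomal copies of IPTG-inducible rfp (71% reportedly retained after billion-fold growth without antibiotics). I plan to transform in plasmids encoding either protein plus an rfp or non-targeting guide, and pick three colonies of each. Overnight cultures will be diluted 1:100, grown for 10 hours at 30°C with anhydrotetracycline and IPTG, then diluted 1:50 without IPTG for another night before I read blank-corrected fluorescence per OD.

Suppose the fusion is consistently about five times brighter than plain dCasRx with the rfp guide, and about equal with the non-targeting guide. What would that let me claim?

You could claim that attaching IF3 to dCasRx gives about fivefold higher RFP expression than dCasRx alone, and that the increase depends on targeting the rfp transcript. That is a sound reason to try other targets.

The non-targeting comparison is what supports this. If the fusion generally increased protein synthesis, or changed growth in a way that inflated fluorescence per OD, it should also be brighter with the non-targeting guide. Equal brightness there ties the difference to the guide.

With so many reporter copies, it is natural to wonder whether the strains have simply ended up with different gene dosages. A fivefold difference would require something like a fall from 66 copies to 13 in the plain dCasRx strain, or a rise to over 300 in the fusion strain. The reported retention implies a loss of only about 29% over roughly 30 generations, which is the same order of growth as your colony and liquid cultures combined. Even if one strain lost that much and the other lost nothing, the difference would be only about 1.4-fold. All the strains also come from the same host, and a large change would have to recur across three independent colonies, only with the rfp guide. Copy number may add some scatter, but it is not a credible explanation for your result.

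Present all four groups with the individual colony values, and state the fivefold figure as relative to dCasRx with the same guide. Your data will also give each protein's targeting to non-targeting ratio, which shows how far expression rises above the untargeted baseline. Describe the result as increased expression of this reporter under these conditions, since fluorescence measures protein output without separating translation initiation from mRNA stability. The size of the gain on other genes will need to be measured for each target.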